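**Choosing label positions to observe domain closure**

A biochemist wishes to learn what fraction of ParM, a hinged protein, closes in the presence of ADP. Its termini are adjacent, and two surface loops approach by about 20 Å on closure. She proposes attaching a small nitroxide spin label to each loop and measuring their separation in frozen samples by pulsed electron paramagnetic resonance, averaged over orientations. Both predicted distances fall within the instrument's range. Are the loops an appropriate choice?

The loops are appropriate, because this experiment benefits directly from a large change in distance.

Selecting sites by movement falls short in a different task, that of building an energy-transfer sensor from two fluorescent proteins. That signal depends on orientation as well as separation, and each site must accept an entire protein. In ParM, fluorescent proteins on the adjacent termini give a working sensor and more bacterial screening candidates than insertions in the closing loops. Builders of such sensors should compare both arrangements.

Here the labels are small, and the measurement averages over orientations. The magnetic coupling between the spins scales as 1/r³, where r is their separation, so the recorded signal can be converted into a distribution of distances. The farther apart the open and closed peaks lie, the easier their areas are to distinguish. Labels on the termini would offer no such advantage.

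She should label the two loops, record samples with and without ADP, and estimate the closed fraction by dividing the area of the shorter-distance peak by the combined area of both peaks.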